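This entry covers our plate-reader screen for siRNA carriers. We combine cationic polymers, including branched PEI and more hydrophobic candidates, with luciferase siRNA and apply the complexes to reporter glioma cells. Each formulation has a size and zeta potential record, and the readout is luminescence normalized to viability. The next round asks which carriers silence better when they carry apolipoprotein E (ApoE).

1. Keep polysorbate 80 out of the preparation. This standard precoat for solid nanoparticles can stop polyplexes entering cells, making good polymers look useless.
2. Never advance a formulation on size, charge or ApoE binding alone. Inactive, surfactant-treated complexes can look normal and bind more protein.
3. Match polymer to cargo using pg polymer = pmol siRNA × nucleotides per duplex × N/P × mass per protonatable unit. Our PEI starting values are N/P 7 and 43 g/mol.
4. Rest the mixture for 30 minutes in 10 mM HEPES, pH 7.2, so that complexes form before coating.
5. Introduce ApoE directly at 12.5 µg/mL for one hour at room temperature. Vary the amount, because the optimum is unknown.
6. Plate volume-matched uncoated complexes, free siRNA and non-targeting controls to separate coating benefits from nonspecific effects.
7. Anticipate little benefit for PEI and more for hydrophobic polymers, which retain ApoE better. Few polymers have been examined, so confirm hits by trypan-quenched uptake of labelled siRNA. Vet any surfactant in that assay without ApoE first.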